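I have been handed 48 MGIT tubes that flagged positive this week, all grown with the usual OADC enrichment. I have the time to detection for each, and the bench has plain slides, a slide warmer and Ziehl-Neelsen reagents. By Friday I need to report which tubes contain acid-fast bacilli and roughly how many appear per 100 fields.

Above all, I must give the slides UV-C after heat fixation. Albumin and heat alone hold broth smears poorly, so bacilli rinse away and a positive tube can read negative. UV-C turns the albumin already supplied by OADC into an effective adhesive, probably by cross-linking it.

I will spread 30–50 µL over a 1 cm circle, let it dry completely and heat it at 65°C for 2 hours. Each slide then goes into the crosslinker, uncovered and face up, for 10 minutes at about 3.5 mW/cm². If that instrument is busy, I can use at least 4 hours under the germicidal lamp in the closed biosafety cabinet. Then I will stain, still treating the slides as infectious.

Lamps differ, so I should first try several exposures in triplicate from one tube, with partners shielded by dark paper, and count them under code. I want the shortest time that leaves plenty of well-stained bacilli, since UV can weaken staining. I expect a redder background, and false-positive rates are unknown, so uninoculated medium gets a slide too.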